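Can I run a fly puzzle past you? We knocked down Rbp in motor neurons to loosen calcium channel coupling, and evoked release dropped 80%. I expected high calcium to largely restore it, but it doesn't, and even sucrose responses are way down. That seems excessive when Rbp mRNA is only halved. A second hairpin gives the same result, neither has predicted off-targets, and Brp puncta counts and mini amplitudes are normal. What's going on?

My best bet is that you've lost Unc13A, and with it primed vesicles. Sucrose bypasses calcium entry, so looser coupling alone should spare that response. Rbp works with Brp to position Unc13A, and chronic Rbp knockdown can also lower unc-13 mRNA and protein almost as much as targeting it directly. Cac and Rim can fall too, leaving normal numbers of active zones with few working release sites. Your second hairpin and normal minis argue against off-targets and a postsynaptic defect, but neither excludes partner loss.

Halving Rbp mRNA could therefore be enough. The knockdown may also be stronger than it looks if you measured whole CNS or larvae, where untargeted neurons contribute much of the signal.

I'd work through it in this order:

1. Stain for Rbp, Unc13A and Brp, processing driver controls in the same tube, and sum intensity within each Brp punctum. Low Unc13A would support lost release sites, though normal confocal intensity could hide mispositioning that needs STED to resolve. Add qPCR for Rbp, unc-13, cac and Rim in sorted motor neurons, with both hairpins.

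2. Check the pool independently. Try 60 Hz for one second in 3 mM calcium under voltage clamp and back-extrapolate the cumulative EPSC. A small intercept supports the sucrose result, provided the train depresses to a steady state. Follow recovery too, since Rbp loss also slows resupply. If both are normal, recheck sucrose delivery with interleaved controls.

3. Measure the calcium contribution. Greater inhibition by EGTA-AM would indicate looser coupling, while dimmer Cac puncta would indicate fewer channels. Either could add to the evoked defect, but neither explains the sucrose result.

4. If Unc13A looks normal and the pool is still small, move to EM, ideally with high-pressure freezing. Fewer membrane-attached vesicles would point to docking, and normal numbers to a later priming step.

If Unc13A is down, report a combined perturbation. Its share of the phenotype stays uncertain until you restore it and retest release.

To study coupling alone, try a milder knockdown by rearing at 18 to 22°C or dropping UAS-Dicer-2 if you use it. Look for increased EGTA sensitivity with an intact sucrose response and preserved partners. If coupling and priming always change together, Rbp dosage probably can't separate them, and domain mutants are the better tool, with the same partner checks.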